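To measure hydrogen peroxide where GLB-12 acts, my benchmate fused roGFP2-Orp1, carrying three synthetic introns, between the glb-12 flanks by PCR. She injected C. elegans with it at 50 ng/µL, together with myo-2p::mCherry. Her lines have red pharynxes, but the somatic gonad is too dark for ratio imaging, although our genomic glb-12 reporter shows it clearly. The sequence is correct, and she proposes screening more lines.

More lines will lack the same DNA. These flanks require the native glb-12 introns for somatic gonad expression, and her synthetic introns cannot compensate. She should keep the cassette and repeat the injection with three purified genomic PCR products added, each at 2–6 ng/µL, covering intron 1, introns 2 and 3 together, and intron 4. Which intron matters is unknown, so she needs all three products. After checking several lines against her old ones and the genomic reporter, she should take ratios only from clearly expressing gonads.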